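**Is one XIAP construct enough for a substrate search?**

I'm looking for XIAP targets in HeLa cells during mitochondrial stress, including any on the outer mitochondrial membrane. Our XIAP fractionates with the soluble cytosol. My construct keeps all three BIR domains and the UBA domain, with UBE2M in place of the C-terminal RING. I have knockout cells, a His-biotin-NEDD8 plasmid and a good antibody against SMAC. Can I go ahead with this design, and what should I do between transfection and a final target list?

**Best answer**

Build the fusion you describe, removing only the RING. The BIR domains provide the substrate contacts, so you want all of them.

That design becomes risky with multipass membrane ligases such as AMFR. A fusion that retains the membrane region can be expressed and still label almost nothing, so one builds short cytosolic fragments alongside it and chooses by measured transfer. Your XIAP is soluble and has no transmembrane region. Looking for targets on a membrane does not change that, and the standard procedure applies.

1. Express the fusion with His-biotin-NEDD8 in your knockout cells, where endogenous XIAP cannot compete for substrates.
2. Set up unfused XIAP as a baseline and unfused UBE2M to reveal labeling that does not depend on XIAP. A fusion with defective BIR binding sites is a useful specificity control. Give all samples the same stress treatment.
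3. Blot lysates for the fusion and for total tagged NEDD8 conjugates. Then check for modified SMAC under conditions that release it into the cytosol, where XIAP can reach it. This is the ordinary activity check before paying for instrument time.
4. Once labeling exceeds the controls, scale up with biological replicates. Lyse under denaturing conditions and purify on nickel resin followed by streptavidin, which favors covalently tagged proteins over their passengers.
5. Identify the proteins by mass spectrometry and rank them by reproducible enrichment over the controls. Look for known partners such as SMAC as a sign that the screen worked.
6. Validate the best candidates with intact XIAP. Use endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after raising or lowering XIAP levels.

Leave time for that last step, since a binding partner can acquire NEDD8 from your fusion without being a ubiquitination substrate.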